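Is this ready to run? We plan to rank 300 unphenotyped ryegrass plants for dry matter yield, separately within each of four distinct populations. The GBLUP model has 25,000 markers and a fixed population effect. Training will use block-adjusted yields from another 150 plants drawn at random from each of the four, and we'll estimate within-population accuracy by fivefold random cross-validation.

Best answer: Fixed structure terms in a prediction model make me ask who is being predicted. When candidates belong to a population missing from training, such terms can spoil even their order within it, probably by discarding between-population information about allele effects. Random folds conceal that loss. Reports are mixed, so anyone in that position should start with only an intercept and check alternatives by withholding entire populations.

That problem needs a missing population, though, and each of yours contributes 150 phenotyped plants. With the target represented, models with and without the factor perform much alike. Your folds also imitate the real job, which is predicting untested plants from tested members of their own population.

Run it as written. Keep the population effect, report your fivefold correlations, and rank on predicted genetic value within each population.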